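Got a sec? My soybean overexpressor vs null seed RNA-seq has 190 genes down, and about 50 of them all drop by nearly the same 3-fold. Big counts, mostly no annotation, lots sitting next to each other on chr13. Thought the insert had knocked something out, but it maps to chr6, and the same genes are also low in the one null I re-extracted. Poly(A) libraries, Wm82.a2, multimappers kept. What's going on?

My bet is uneven rRNA carryover. Soybean's 45S rDNA array is on chr13, and Wm82.a2 lists dozens of rDNA segments as ordinary genes, which can collect huge counts when multimappers are kept. They all measure the same RNA, so they move together and pass the usual filters as a block. Your re-extracted null points to the prep too: the "down" samples probably just had cleaner poly(A) selection.

1. BLAST five of the genes against NCBI nt. Matches to 18S, 5.8S or 25S rRNA would largely settle it. Then screen all models against those rRNAs, starting at 90% identity over 100 bases, to catch stray copies outside chr13.

2. Measure each library's rRNA fraction with SortMeRNA or BBDuk. It should track the summed normalized counts of those 50 genes. Ruling out a real rRNA change would take an assay on unselected RNA.

3. Remove the rRNA reads or gene models, recount with unique mappers only, and rerun normalization and testing. Keep ribosomal protein genes, which make real mRNAs, and report your totals with and without the rDNA models. You shouldn't need new libraries if enough mRNA reads remain.

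4. Recheck the other 140 genes, especially any that track rRNA fraction within a genotype. If the genotypes were prepared on different days, some may be batch effects. Add batch to the model if both genotypes occur across batches, or otherwise confirm key hits by qPCR on samples extracted side by side.

If they aren't rRNA, look for plastid or mitochondrial matches in the same BLAST results, since organellar carryover also varies by prep and can be filtered the same way.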